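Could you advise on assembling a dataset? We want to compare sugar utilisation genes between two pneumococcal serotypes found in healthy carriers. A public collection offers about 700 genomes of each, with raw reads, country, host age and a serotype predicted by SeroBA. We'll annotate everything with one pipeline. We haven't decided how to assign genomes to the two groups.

The tempting route is to sort on the serotype column, but that would define your groups by a calculation you haven't reproduced. Automated labels can change between runs in different hands, and if the changes mostly go one way, they put a whole foreign group into your sample. A lineage with another capsule could then contribute its sugar genes, and you would report them as a feature of the serotype.

I don't know that this happens in your collection. My suspicion comes from Salmonella, where a database's calls and a local run of the same program can disagree for about one genome in twenty, largely over a single alternative serovar. The cause hasn't been established. A name borrowed from the closest core genome reference can hide the difference, too.

So treat the downloaded serotype and your own as separate pieces of evidence. Run SeroBA on every read set, add a second typing program, and tabulate conflicts by alternative serotype, putting likely mixtures aside. Build a tree of the disputed capsule genes with undisputed isolates and serologically confirmed references. Cluster the core allele profiles, and gene content separately. Reassign a group when local calls, capsule tree and clustering agree. Pneumococci exchange capsule loci, so these may not always line up. Mark those groups unresolved, and run your comparison with and without them.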